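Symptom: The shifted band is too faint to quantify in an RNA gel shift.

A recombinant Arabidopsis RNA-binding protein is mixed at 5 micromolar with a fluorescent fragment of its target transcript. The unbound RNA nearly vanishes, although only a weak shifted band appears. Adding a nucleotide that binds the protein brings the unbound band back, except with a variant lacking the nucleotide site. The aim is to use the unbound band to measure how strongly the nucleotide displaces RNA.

A weak shifted band cannot account for nearly all the RNA. The remainder may be in aggregates that never entered the gel. A nucleotide that keeps the protein soluble would return that RNA without weakening recognition, and the variant would be unresponsive under either explanation.

1. Titrate the protein against unrelated RNA of similar length. If this also vanishes without a discrete shift, suspect nonspecific aggregation.
2. Load equal RNA and scan with the wells included. Express unbound RNA, complex, smear and well signal as fractions of the RNA-only lane's total. Subtract their sum from one to find what is missing.
3. Follow these fractions across nucleotide doses. Shrinking complex makes displacement plausible. Steady complex with shrinking well or missing signal points to solubilization.
4. Compare fluorescence before centrifugation with that of the supernatant afterward. If much is lost, use less protein or adjust the salt.
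5. Measure Kd in cleared solution with no nucleotide, saturating nucleotide and a nonbinding analogue.

Report weakened binding only if the Kd increase clearly exceeds both replicate scatter and the analogue's effect.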